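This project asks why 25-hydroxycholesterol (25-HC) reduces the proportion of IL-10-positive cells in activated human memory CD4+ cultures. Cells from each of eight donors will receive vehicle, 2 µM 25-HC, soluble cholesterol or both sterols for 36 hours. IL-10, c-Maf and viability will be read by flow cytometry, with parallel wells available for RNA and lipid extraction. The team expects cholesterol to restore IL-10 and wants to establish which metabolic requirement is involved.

The primary analysis will establish whether repression persists in wells receiving both sterols. Soluble cholesterol can bring SREBP-2 target transcripts back despite 25-HC, so even full recovery of IL-10 would not by itself demonstrate a cholesterol shortage or exclude intermediates.

1. We will assay LDLR, HMGCS1, FDFT1 and DHCR7 by qPCR in every arm. Expression will be 2^(−ΔCt), with ΔCt defined as target Ct minus reference Ct, divided by the donor's own vehicle value. The cholesterol-only arm will show what the supplement does by itself.

2. The combined arm will determine our conclusion. Restored IL-10 with low transcripts will be reported as probable bypass. Recovery of both will be reported as cholesterol counteracting 25-HC, with IL-10 tracking pathway expression. That outcome cannot separate cholesterol supply, renewed synthesis and neutralisation of 25-HC.

3. We will impose a separate block by titrating atorvastatin around 5 µM, with and without 250 µM mevalonate. Suppression that mevalonate reverses will strengthen the case that pathway activity is required. Mevalonate need not reverse 25-HC, which also represses later enzymes.

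4. We will examine side branches by testing whether prenyltransferase inhibitors reproduce the statin effect and whether farnesyl pyrophosphate, geranylgeranyl pyrophosphate or calcitriol reverses it.

5. We will quantify cellular cholesterol before making any statement about depletion. Statin can lower IL-10 without a detectable change in the total, although the evidence is thin and does not cover 25-HC or individual membrane pools.

If c-Maf recovers with IL-10, we will describe it only as a candidate mediator. Dependence on flux will remain a hypothesis without isotope tracing, since transcripts do not give synthesis rates, and lipid supply may still contribute. Because the reason for transcript recovery is unknown, we will repeat step 1 after any change of cholesterol formulation, cell type or culture length.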